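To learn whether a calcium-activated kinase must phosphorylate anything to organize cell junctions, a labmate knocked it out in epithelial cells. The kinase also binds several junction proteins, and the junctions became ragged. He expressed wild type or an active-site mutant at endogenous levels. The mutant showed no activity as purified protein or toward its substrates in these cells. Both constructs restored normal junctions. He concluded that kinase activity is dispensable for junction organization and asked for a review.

A hasty reading of a two-construct experiment can wrongly declare catalysis essential when the mutant fails, since its substitution may also have damaged conformation or partner binding. That outcome calls for disabling the enzyme through other domains.

Here the mutant restored the junctions, so there is no failure for hidden damage to explain. Its inactivity was checked in the relevant cells, it was not overexpressed, and no endogenous kinase remained. The ordinary interpretation holds. He should go ahead and report that junction organization needs the protein but no detectable kinase activity under these conditions.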